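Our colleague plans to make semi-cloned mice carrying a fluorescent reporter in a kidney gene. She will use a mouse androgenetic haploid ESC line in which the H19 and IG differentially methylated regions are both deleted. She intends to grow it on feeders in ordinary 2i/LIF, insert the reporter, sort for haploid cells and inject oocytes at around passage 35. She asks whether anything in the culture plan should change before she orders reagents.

The culture plan is sound. Medium becomes a concern when an androgenetic haploid line relies on paternal methylation at intact H19 and IG regions to support development. Such lines lose that methylation in 2i, and they also lose it gradually in serum medium with a2i/LIF, where a Src inhibitor replaces the MEK inhibitor. They should be derived in serum a2i/LIF and moved to serum-free N2B27 a2i/LIF after one or two passages.

Her line has both regions deleted. The deletions stand in for the paternal methylation, and no amount of passaging can undo them. Lines of this kind give good birth rates in ordinary 2i, so a new medium would be protecting sequences that her cells do not contain. There is likewise nothing at those two sites to bisulfite-sequence.

She should order her usual 2i/LIF reagents, confirm the reporter insertion, keep sorting for haploid cells and inject at around passage 35 as planned.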